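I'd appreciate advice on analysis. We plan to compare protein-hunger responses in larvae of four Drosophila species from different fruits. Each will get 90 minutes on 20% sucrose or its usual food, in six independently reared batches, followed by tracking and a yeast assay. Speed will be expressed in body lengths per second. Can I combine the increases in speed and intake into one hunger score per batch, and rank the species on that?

Most readers would first question differences in body size, but your speed units and each species' own fed controls largely deal with those. The weak point is that a combined score presumes its ingredients measure the same thing. If the treatment strains animals in two ways, the ingredients may follow different strains, and groups can change rank through sensitivity to the one you never meant to study.

Your protein-free medium is also a concentrated solution, about 0.58 M. In D. melanogaster it makes larvae drink around twice as much, probably by dehydrating them, and the faster crawling largely disappears after 15 minutes on water without any protein. I can't say that your other species behave alike. If they differ in how readily they lose water, though, the leakiest could be ranked the hungriest.

Keep the outcomes apart, since increased yeast intake doesn't establish that the movement reflects protein hunger, and build a rescue test for each into the analysis. Divide every batch into fed larvae, larvae left on sucrose, and larvae given 15 minutes on plain water after sucrose, all tested at the same time after equally brief rinses. Add a drinking measurement. Then estimate, for each species and each outcome, how much of the change water reverses, using batch as the replicate. Rank protein appetite on yeast intake, and report any speed increase that water removes as probably due to thirst.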